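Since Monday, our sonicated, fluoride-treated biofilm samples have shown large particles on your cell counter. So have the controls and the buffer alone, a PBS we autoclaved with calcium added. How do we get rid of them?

Make fresh PBS without calcium. The particles are almost certainly calcium phosphate, which precipitates when the two are autoclaved together, and that explains why the buffer alone has them.

- Discard the old batch and pass the replacement through a 0.2 µm filter. Filtering the old one would leave you with an unknown calcium concentration.
- If you need calcium, add filter-sterilised calcium chloride slowly to cooled PBS with stirring, to no more than about 0.9 mM. For higher levels, use HEPES-buffered saline.
- Keep calcium out of the fluoride treatment and rinses where possible, since calcium fluoride also precipitates.
- Flush the counter with filtered water, then run fresh buffer until the background is back to normal.

To confirm, add a few drops of dilute HCl to an aliquot of the old buffer and compare it with an untreated aliquot under the microscope. Calcium phosphate will dissolve, whereas microbes and plastic debris will remain. If fresh buffer also reads high, let it stand to clear bubbles and run the instrument's cleaning cycle.

Repeat the counts made since Monday if you can. Spinning won't clean those samples, because the precipitate pellets with the cells. For irreplaceable ones, try 5 to 10 mM EDTA at pH 7.5 to 8, treating controls identically, though it can alter clumping and viability.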